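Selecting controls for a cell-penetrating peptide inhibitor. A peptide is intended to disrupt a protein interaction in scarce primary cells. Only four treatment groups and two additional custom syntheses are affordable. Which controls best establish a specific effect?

I would run vehicle, the active peptide, a binding-deficient version and a scrambled version, spending the two syntheses on the last two.

The binding-deficient peptide matters most. Change two or three key contact residues while keeping charge and hydrophobicity as close as possible, since both drive uptake and toxicity. For the scramble, shuffle only the cargo. Keep the penetrating sequence, end modifications, purity and counterion the same throughout, ideally at least 95% pure and as the acetate salt. Vehicle shows whether either control has effects of its own, so a convincing result is a change with the active peptide while both controls stay near vehicle.

If a second, unrelated peptide is known to block the same interaction, make that instead of the scramble, because agreement between two inhibitors is stronger evidence. If the contact residues are unknown, use two different scrambles. The penetrating sequence alone is less useful, as it behaves differently without cargo.

Before using primary cells, confirm that the controls have lost binding, and titrate about 1 to 20 µM in a cell line. Pick the lowest dose that disrupts the interaction by co-immunoprecipitation or proximity ligation without causing LDH release. Then split each donor's cells across all four groups, using at least three donors, and measure LDH in the spent medium so the toxicity check costs no extra cells.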